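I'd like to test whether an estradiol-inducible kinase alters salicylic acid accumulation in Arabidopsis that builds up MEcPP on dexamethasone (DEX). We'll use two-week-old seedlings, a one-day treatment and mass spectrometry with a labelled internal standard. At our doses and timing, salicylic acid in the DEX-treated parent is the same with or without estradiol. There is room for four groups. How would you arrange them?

Uneven extraction is what most people would ask about, but your internal standard corrects for losses during preparation.

More interesting is that kinase and inducer arrive together, so one could be credited with the other's work. Prime editing has such a problem: merely targeting the nicking enzyme to a reporter can lower its protein, which is then mistaken for editing. In your plants, estradiol alone can dampen unfolded protein response markers, so anyone measuring those should put the doubly treated parent ahead of unstressed baselines.

However, the inducer has to affect the particular readout, and you already know that it leaves yours alone in stressed parental plants under these conditions. Use the kinase line for all four groups: vehicle, DEX, estradiol and both. Keep solvent equal, harvest together, and compare both inducers against DEX alone for the effect under stress.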